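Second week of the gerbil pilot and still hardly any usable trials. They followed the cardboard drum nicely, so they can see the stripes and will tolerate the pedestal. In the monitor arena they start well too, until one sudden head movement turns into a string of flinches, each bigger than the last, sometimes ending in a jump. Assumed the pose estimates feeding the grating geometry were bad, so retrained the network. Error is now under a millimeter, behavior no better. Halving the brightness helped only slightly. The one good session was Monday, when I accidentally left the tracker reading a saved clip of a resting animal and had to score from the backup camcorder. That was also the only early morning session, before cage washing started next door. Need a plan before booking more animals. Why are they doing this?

Most likely the gerbils are startling themselves through the tracking. A head movement shifts or expands the stripes, which looks like looming, and each flinch moves them again, however accurate the tracker. Monday's clip broke that loop, and the drum never had one.

Alternate live tracking and the saved clip in the same animals, both before and during cage washing. Flinching only with live tracking confirms the loop. If it follows the washing instead, book quiet hours.

For the pilot, I'd center the grating before each trial, freeze that center, and track only for scoring. If you need live recentering, check its sign and scale with a dummy, then try about 0.7 seconds of smoothing and a speed cap, on the center only. That's a starting guess for gerbils, so lengthen the window with live animals until the bouts stop. The lag costs a small, brief error in spatial frequency.

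Rest the animals for a couple of days first, pad the floor, and switch to gray at the first flinch.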